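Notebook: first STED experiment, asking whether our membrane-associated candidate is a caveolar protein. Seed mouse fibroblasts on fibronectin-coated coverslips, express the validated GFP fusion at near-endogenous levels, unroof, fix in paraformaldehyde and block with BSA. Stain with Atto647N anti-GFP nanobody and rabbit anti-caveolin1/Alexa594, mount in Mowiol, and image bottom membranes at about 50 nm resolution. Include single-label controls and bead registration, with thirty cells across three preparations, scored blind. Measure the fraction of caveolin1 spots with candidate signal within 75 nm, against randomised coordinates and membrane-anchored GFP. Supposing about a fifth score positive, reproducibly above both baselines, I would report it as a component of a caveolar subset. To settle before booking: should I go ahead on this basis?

Several things could put candidate signal beside caveolin1. Bleed-through and channel misalignment are covered by the single labels and beads. Atto647N can stick to membranes, but that background should also appear with membrane-anchored GFP. Near-endogenous expression limits mislocalisation, and staining after fixation makes antibody-driven clustering a modest concern.

The harder problem is a real association with something next to caveolae. A caveola is roughly 60 to 80 nm across, so a 75 nm radius reaches beyond its edge, and antibody size and 50 nm resolution blur that boundary further. Fibroblast caveolae gather along actin bundles, in crowded membrane that can also contain clathrin structures and retained endoplasmic reticulum contacts. A protein belonging to any of these could fall within range of a minority of caveolin1 spots.

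Neither baseline excludes this. Randomisation erases the shared neighbourhood, while membrane-anchored GFP has no reason to concentrate there. A neighbouring protein could therefore beat both in every preparation. A fifth scoring positive is plausible for either a true subset or incidental adjacency, and two-colour imaging leaves the other structures invisible. Some caveolin1 spots may also be non-caveolar scaffolds. Cavin1 staining would help identify those, but would not establish which structure carries the candidate.

The imaging is worth booking, with one addition before any claim of membership: correlate STED with platinum replica electron microscopy on a subset of the same unroofed membranes, using gridded coverslips and removable aqueous mounting instead of Mowiol. This would show whether the signal repeatedly centres on recognisable caveolae or follows adjacent pits and filaments. It is fairly certain that the present controls cannot separate these readings, although the candidate may well prove caveolar. Until then, report enrichment near a subset of caveolin1 spots.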